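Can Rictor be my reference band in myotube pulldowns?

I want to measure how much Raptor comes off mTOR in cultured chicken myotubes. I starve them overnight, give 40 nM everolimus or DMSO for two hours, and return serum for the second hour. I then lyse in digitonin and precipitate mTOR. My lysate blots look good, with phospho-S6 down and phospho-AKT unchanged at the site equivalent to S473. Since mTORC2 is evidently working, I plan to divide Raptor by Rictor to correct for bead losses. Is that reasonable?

Best answer: Divide by precipitated mTOR. Two hours of everolimus can lower both Rictor and Raptor on the beads while phospho-AKT stays level. If the two fell by the same fraction, your ratio would show no drug effect at all.

Your AKT blot reflects the balance of kinase activity, phosphatases and feedback. Your pulldown reflects which contacts survive detergent and washing. FKBP12-recruiting drugs such as everolimus can affect the second without visibly changing the first.

Here is how I would run it.

1. Prepare starved, refed DMSO and refed everolimus dishes. Serum itself can raise Rictor recovery, so the starved dish helps you tell a blocked rise from a loss of existing complexes.
2. Keep your full hour of refeeding. AKT responds in minutes, but complexes can take much longer.
3. Blot each precipitate for mTOR, Raptor and Rictor, and the same lysates for phospho-S6 and phospho-AKT.
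4. For each partner, calculate (partner/mTOR with drug) ÷ (partner/mTOR with DMSO). Be ready for both values to fall below one.
5. Use about four or more independent, matched cultures, since one blot can easily miss a change of a quarter.
6. Confirm by precipitating Rictor and blotting for mTOR.
7. Add an ATP-competitive inhibitor, such as sapanisertib, at the lowest dose that suppresses substrate phosphorylation. It may lower phospho-AKT while leaving the partners bound, which would argue against kinase inhibition alone causing the loss.

If Rictor drops, call it reduced recoverable association. That alone does not show a bad pulldown, lost mTORC2 signaling or separation inside the myotubes, because weakened complexes may come apart during lysis. The mechanism is unsettled, and the detailed evidence is limited to one mouse fibroblast line in digitonin, so let your replicates establish whether it happens in chicken muscle.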